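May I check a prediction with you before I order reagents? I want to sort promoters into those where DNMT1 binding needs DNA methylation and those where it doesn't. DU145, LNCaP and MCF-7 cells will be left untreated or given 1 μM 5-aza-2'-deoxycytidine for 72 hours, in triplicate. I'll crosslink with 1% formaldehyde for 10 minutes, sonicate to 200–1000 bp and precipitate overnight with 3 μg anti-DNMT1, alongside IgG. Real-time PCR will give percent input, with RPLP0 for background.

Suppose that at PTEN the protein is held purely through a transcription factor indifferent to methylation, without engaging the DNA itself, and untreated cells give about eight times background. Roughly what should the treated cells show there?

5-aza-2'-deoxycytidine is incorporated into DNA during replication. When DNMT1 tries to methylate it, the enzyme becomes covalently trapped, and treatment also triggers its degradation by the proteasome. Methylation then falls over successive divisions because the cells have run short of working DNMT1. At 1 μM for 72 hours, I'd expect most of the free enzyme to be gone in all three lines, although the slower-growing LNCaP cells may lag.

So what happens at PTEN? Your transcription factor can still bind, and DNMT1 wouldn't be trapped while it sits there without engaging DNA. But tethered protein exchanges with the nuclear pool, and over three days that pool is drained at sites throughout the genome. The factor will have little left to recruit.

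I'd therefore expect the eightfold signal to fall most of the way to background, perhaps to one to three times as a rough guess, even though recruitment is entirely independent of methylation. You would wrongly classify PTEN as methylation-dependent. Percent input corrects for the amount of chromatin, and IgG and RPLP0 report background, so none of them accounts for the missing protein. Meanwhile, promoters where DNMT1 acts on the DNA could retain signal through trapping and look independent.

Before ordering, I'd change how you remove methylation. You could target dCas9-TET1 to a few methylated promoters, with catalytically dead TET1 as the control, confirm demethylation by bisulfite sequencing, and run the same ChIP after checking that DNMT1 levels are unchanged. If you already have some drug, a DNMT1 western blot of soluble nuclear extracts at 0, 24 and 72 hours will show the extent of depletion in each line.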